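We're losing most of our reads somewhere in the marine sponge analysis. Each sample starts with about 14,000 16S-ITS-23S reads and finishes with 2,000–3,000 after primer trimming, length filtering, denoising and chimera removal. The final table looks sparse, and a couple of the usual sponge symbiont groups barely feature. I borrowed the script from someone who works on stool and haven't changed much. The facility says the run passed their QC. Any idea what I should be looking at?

My best bet is denoising, with the length filter next. Tabulate the reads surviving each step for a few samples, and look for the big drop.

Denoisers such as DADA2 need repeated error-free copies of each sequence. These are scarce in long reads from diverse communities, so rarer taxa vanish. With HiFi data, use PacBio error learning and try pooling or pseudo-pooling. With Nanopore data, or if losses persist, classify the filtered reads directly against an operon database, or extract the 16S and use Emu, since sponge symbionts have few operon references.

If filtering is responsible, plot the raw lengths. ITS length varies, so a stool window can exclude whole groups. Try 3,000 to 6,000 bases, and scale any expected-error limit, since a maxEE of 2 is harsh here.

For losses at trimming, check that the script has your primers and searches both orientations. If chimera removal takes over about a quarter, check for leftover primers and try raising DADA2's minFoldParentOverAbundance to 3.5.

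Before rerunning everything, classify one sample's raw reads. If the symbionts are there, the script is losing them. If not, look among the unassigned reads, then suspect primer mismatches or unlinked 16S and 23S genes, which operon PCR misses. Operon profiling can miss even abundant groups despite good depth, though not every workflow does. So before calling those symbionts scarce, check the same DNA by short-read 16S sequencing or qPCR, with primers covering those groups.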